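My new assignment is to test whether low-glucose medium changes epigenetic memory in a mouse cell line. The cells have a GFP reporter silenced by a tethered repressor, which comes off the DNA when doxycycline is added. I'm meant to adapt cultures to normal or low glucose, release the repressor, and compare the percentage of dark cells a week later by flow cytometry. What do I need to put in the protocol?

I need to know whether the two media give me equally silenced cells to begin with. In fission yeast, low glucose weakens silencing of the TetR-Clr4-SET/tetO-gfp+ reporter before release, even though it increases silencing at a native boundary. The defect is known at that one yeast reporter, so I can't assume it occurs in mouse cells. The logic does carry over, though, because a cell that starts poorly silenced can finish bright without any failure of inheritance.

Before adding doxycycline, then, I'll run both adapted cultures together with identical cytometer settings and the same size gate. I'll overlay the complete GFP distributions and repeat with independent cultures. I'll also keep growth in mind, since replication dilutes histone marks and fewer divisions can look like better memory.

Could I just divide the final dark fraction by the starting one? That would rescale the numbers while leaving any difference in initial chromatin in place.

If the starting distributions match, I'll proceed to release. If low glucose reproducibly shifts GFP upward, I'll report weaker initial silencing and tell the group that this assay leaves the memory question open.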